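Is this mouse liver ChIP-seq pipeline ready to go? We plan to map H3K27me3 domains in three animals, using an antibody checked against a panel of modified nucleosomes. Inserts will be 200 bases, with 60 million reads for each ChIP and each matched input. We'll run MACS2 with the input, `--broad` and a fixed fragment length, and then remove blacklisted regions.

Best answer: People will ask about cross-reaction with other methyl marks, but your nucleosome panel answers that. I did pause over a separate library setting the background, since a reference that reads too low can turn noise into discoveries. That is probably why input sometimes adds masses of weak peaks to liver transcription factor data, where a run without it is a useful comparison.

However, that explanation needs a sparse or uneven input, and that comparison needs narrow peaks whose surrounding 10 kb is mostly background. Your input is deep, and H3K27me3 spreads over tens of kilobases or more. The neighbourhood of a marked position is itself marked, so using it as background would count real signal as noise and lose true domains. More calls with input would be entirely expected.

For a broad mark, a good input is the right reference. Keep it, and run the pipeline as you've described.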